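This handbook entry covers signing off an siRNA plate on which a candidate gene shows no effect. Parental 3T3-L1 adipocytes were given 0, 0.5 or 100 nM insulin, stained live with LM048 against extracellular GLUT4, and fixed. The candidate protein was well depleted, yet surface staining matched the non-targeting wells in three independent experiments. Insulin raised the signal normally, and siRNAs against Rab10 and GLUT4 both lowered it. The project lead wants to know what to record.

A negative knockdown needs extra validation when it is read through tagged GLUT4, since an added reporter can stay unchanged while the native transporter is affected. These plates used parental cells and an antibody that detects their own GLUT4. That concern does not apply, so sign off in the normal way.

1. Divide the candidate's signal by the non-targeting signal at each insulin dose. Keeping the doses separate distinguishes a change in sensitivity from a change in maximal response.
2. Report the mean ratio and its confidence interval across the three experiments, because the interval shows how large an effect could have escaped detection.
3. File the control data with the result. The GLUT4 siRNA shows that staining is specific, and the Rab10 siRNA shows that the assay detects a trafficking defect.
4. State the extent of depletion, because the conclusion applies to that degree of protein loss.
5. Record that depletion had no detectable effect on endogenous surface GLUT4 under these conditions, and move on to the next candidate.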